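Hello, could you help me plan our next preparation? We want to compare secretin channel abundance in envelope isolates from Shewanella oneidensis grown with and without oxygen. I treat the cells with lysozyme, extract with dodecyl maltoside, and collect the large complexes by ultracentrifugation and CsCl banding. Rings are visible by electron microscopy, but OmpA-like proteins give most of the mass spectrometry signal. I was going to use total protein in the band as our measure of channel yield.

That number would mostly measure contaminants. Lysozyme applied to intact cells can apparently leave wall fragments that gather OmpA-like proteins into particles, which band beside your channels.

Extract with detergent first, clarify, and ultracentrifuge. Resuspend the pellet in detergent buffer containing 5 mM EDTA and 0.5 mg/mL lysozyme, and give the now accessible wall 15 minutes at 37 °C. Ultracentrifuge again, leaving the detached proteins behind, and band the pellet.

Evidence for this is limited to one species, so test both orders on one harvest and confirm that secretin dominates before quantifying.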